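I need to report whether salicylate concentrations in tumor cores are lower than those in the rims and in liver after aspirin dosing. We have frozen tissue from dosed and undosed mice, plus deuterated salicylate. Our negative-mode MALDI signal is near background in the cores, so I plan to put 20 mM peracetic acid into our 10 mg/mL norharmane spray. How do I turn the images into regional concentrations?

Peracetic acid raises salicylate signal only within a tight range near 5 mM, where norharmane crystallizes most finely and evenly. A 1 mM addition barely matters, while 10 mM or more is worse than none. Your recipe could therefore push the cores below the quantification limit, and an internal standard cannot recover lost ions.

Settle the spray first. Place equal drops of 1 mM salicylate on undosed tumor and liver, let them dry, and coat triplicates at 0, 2, 3.5, 5 and 7 mM. Wider steps could bypass the gain, whose exact position is poorly established. Compare raw m/z 137.02 intensities against the zero condition, because the ratio to deuterated standard cancels shared enhancement. Examine the crystals microscopically on both tissues. Require a reproducible gain and a fine, uniform layer, and favor the lower of equivalent concentrations.

Then spray the deuterated standard with that matrix and calibrate the analyte-to-standard ratio separately on each tissue. Calculate regional concentration as (ratio − intercept)/slope. Check undosed blanks and delocalization, and report unmeasurable cores as below the quantification limit.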